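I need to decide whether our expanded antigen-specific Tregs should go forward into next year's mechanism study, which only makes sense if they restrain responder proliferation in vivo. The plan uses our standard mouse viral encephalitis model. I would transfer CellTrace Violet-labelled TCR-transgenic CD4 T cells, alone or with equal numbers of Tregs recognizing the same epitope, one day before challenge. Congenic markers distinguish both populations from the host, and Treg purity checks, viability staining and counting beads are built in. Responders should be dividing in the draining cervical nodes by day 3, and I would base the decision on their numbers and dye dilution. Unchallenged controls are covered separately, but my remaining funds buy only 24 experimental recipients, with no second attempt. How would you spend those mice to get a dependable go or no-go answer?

The responders you recover from a cervical node are the ones that arrived, survived and have not yet left. After several divisions, they can exit into the blood and reach the spleen or infected brain, and Tregs may change that traffic. If they hold responders in the node, you could find equal or higher counts there despite real suppression. If divided cells leave sooner, the node could look suppressed when proliferation is unchanged. Dye profiles share the problem, because the cells that leave tend to be the most divided.

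Your congenic markers already prevent host cells or Tregs from being mistaken for responders that have lost their dye. Purity checks make contaminating effectors unlikely, and beads spare you from relying on percentages. Viability staining cannot count cells that died and were cleared, though, so fewer responders without less division would not establish the effect you need.

Timing is the other risk. Day 3 should give readable dye peaks with limited exit, but Tregs might allow the first divisions and only curb later expansion. By day 5 that should be visible, although the dye may be largely exhausted. With no second attempt, I would cover both. A third harvest or a Treg titration would leave too few animals per group, and separating active suppression from competition for antigen can wait for the mechanism study.

I would therefore use six mice with responders alone and six with Tregs on each of days 3 and 5, randomized across cages. From every mouse, take the deep and superficial cervical nodes, spleen and perfused brain, and measure absolute responder numbers and dye dilution in each. This costs extra staining but no extra recipients.

Fix the smallest worthwhile effect beforehand, perhaps a halving of divided responders summed across those tissues. Call it a go if you see that reduction together with less dye dilution on either day. If the cells have merely changed location, or the uncertainty leaves suppression unconvincing, do not commit next year's study. I am reasonably confident that six per group will reveal a strong effect, though a modest one could be missed.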